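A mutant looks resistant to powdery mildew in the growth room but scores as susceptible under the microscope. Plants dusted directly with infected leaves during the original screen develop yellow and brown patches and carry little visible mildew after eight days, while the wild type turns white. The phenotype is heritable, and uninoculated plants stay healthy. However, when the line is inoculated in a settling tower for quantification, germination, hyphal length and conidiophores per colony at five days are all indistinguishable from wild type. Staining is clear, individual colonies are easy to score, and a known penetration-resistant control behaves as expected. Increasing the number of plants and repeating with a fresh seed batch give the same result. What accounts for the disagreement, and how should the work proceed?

The likeliest explanation is inoculum density combined with early scoring. Dusting delivers dense clumps of spores, whereas a tower set up for scoring separate colonies delivers very few. The mutant probably responds to heavy attack with earlier, stronger chlorosis and cell death, which would starve the fungus, while isolated colonies are scored before any tissue dies. Both observations would then be right. The control shows that the assay detects penetration resistance, but says nothing about this kind of response.

Timing alone could also explain it, since resistance that begins after day five would appear only in the eight-day score. Less likely, the two sets of plants are kept in different light or humidity after inoculation. More replicates of the present assay will not separate these, so I would proceed as follows.

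1. Vary dose and time together. Inoculate mutant and wild type in the tower at roughly 1, 20 and 100 conidia/mm², alongside dusted and uninoculated plants. Use about ten plants per treatment, count deposition on slides, house them together, and score at days five, seven and ten. The key test is the heavy dose at day seven, or about three days after your lesions appear. Keep the sparse per-colony assay as a comparison.

2. Measure the fungus itself, because browned leaves can simply look less mildewed. Colonies merge at high density, so count conidiophores per mm² at every dose, in five random fields per stained leaf, including necrotic or empty fields. Washed-off spores or fungal qPCR also work. Express these per leaf area too, as dying tissue loses both weight and plant DNA.

3. Stain with trypan blue to see whether host cell death precedes fungal arrest, and whether colonies on green tissue escape. That would support cell death as the cause, without proving it.

4. Include plants dusted with healthy leaves, in case contact triggers the patches.

A difference only at high dose confirms density dependence, while a late difference at all doses indicates late-acting resistance. If only dusting works even at matched density, look for abrasion, or pests or microbes carried on the donor leaves. If the patches form well before scoring without any reduction in fungus, this is an infection-induced cell death mutant without useful resistance.

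Meanwhile, mapping can go ahead using dusting, with both parents in every tray.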